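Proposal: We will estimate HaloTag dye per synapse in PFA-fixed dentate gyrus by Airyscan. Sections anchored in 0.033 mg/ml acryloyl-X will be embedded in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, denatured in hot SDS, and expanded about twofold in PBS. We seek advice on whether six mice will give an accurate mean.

Review: Every sample passes through a step that could dislodge the molecule bearing the label. Losses of that kind all point the same way, so replication cannot average them out. If SDS extracts some tagged protein, its dye goes too, and additional mice will merely narrow the interval around an underestimate.

I recommend removing the denaturation. With this anchoring and gel, intact sections expand about twofold after three 1-hour washes in pure water, and need no PBS to hold them back.

As other groups' experience with water is uneven, schedule one test section first. It should show no cracks or distortion, doubled landmark distances, and comparable background-subtracted totals in matched regions before and after expansion. If it passes, set the number of mice from the variation between animals in unsoftened, water-expanded sections.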